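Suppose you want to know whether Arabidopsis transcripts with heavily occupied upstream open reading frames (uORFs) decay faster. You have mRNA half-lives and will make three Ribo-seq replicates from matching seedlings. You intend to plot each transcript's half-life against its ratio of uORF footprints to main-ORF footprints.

**How could library preparation distort this plot?**

The usual 27–36 nt gel slice excludes 21–25 nt footprints, which can be enriched near starts. This probably depresses uORF ratios, although the effect may be small.

**What should you collect, and how much will it add?**

Take about 20–38 nt. Short reads typically contribute a minor share, but labs get different proportions, so measure yours.

**Which ratios belong in the decay analysis?**

Calculate them from raw counts with all footprints, then with 27–36 nt reads only. If the relationship with half-life changes consistently across replicates, present short, long and combined values. If it holds, present one plot and name its window.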